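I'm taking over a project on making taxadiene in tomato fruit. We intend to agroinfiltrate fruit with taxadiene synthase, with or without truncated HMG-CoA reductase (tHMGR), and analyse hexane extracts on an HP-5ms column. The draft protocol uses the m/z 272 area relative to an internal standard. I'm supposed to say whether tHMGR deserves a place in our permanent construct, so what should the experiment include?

I should add fruit given tHMGR alone and collect full scans of all three treatments. In Nicotiana benthamiana, tHMGR raises a host compound that nearly coelutes with taxadiene and shares m/z 272, mimicking a gain that an internal standard can't expose. Whether tomato does this is unknown.

I'll look near taxadiene for that compound's extra ions, 218, 203, 175 and 147. If the tHMGR-only fruit has no lookalike and the combined peak matches taxadiene throughout, I'll integrate normally. Otherwise I'll try another oven program or column first, and judge tHMGR only on resolved peaks.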